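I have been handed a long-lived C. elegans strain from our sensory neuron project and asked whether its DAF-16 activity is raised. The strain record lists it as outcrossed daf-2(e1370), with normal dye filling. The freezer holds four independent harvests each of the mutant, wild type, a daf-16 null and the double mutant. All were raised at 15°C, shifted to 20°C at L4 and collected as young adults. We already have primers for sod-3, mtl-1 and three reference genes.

My first question is whether those two reporters can show what I am looking for. They can miss in a cilia mutant such as daf-10, where young adults leave both uninduced even though longevity largely needs daf-16. With such a strain I would build the panel around repressed targets. This one, however, carries a mutation in the insulin receptor gene daf-2, and nothing in its record points to a cilia defect. Induction of sod-3 and mtl-1 is the established readout for that genotype, so the primers we own will do.

I will proceed in this order.

1. I will confirm from the harvest notes that stage and food matched, then extract whole-worm RNA, treat it with DNase and reverse-transcribe equal amounts.

2. I will check that the primers amplify with similar efficiencies near 100%, and run all five genes with no-template and no-reverse-transcriptase controls. Each harvest counts as one biological replicate.

3. After checking that the references are stable across genotypes, I will calculate ΔCt as the reporter's Ct minus the mean reference Ct.

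4. I will subtract the mean wild-type ΔCt from the mean mutant ΔCt to get ΔΔCt. Its negative is the log2 fold change, which I expect to be clearly positive for both reporters.

5. I will repeat that calculation for the double mutant against the daf-16 null, which gives the effect of daf-2 when DAF-16 is missing.

6. For each reporter, I will run a two-way ANOVA on ΔCt, with daf-2 and daf-16 genotypes as the factors.

If the reporters rise, and the rise shrinks without daf-16 with a significant interaction, I will report increased DAF-16 activity. Any claim about why the strain lives longer would need survival curves as well. I can start the extractions tomorrow.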